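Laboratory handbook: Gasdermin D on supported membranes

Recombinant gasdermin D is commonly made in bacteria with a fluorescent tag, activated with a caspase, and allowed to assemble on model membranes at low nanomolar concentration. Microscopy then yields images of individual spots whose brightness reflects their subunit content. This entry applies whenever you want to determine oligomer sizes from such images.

Standard practice protects cysteines with 1 mM DTT, TCEP or 2-mercaptoethanol, yet here these can prevent stable membrane binding.

1. Use reductant-free buffers to preserve binding. Calculate each stock's carryover as reductant concentration divided by dilution factor, and desalt if needed.
2. Assay acylation, because bacterial protein may already be modified. After N-ethylmaleimide blocking, blot for thiol capture that requires hydroxylamine.
3. Measure spot density before size, since lost protein leaves no brightness to fit.
4. Verify the effect with a matched 1 mM reductant sample, as it may not hold in every laboratory.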